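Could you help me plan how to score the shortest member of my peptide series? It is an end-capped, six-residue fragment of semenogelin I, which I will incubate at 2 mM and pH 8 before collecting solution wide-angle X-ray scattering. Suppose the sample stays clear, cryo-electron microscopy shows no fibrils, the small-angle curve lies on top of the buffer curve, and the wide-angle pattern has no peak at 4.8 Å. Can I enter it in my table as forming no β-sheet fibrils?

A 4.8 Å reflection arises when many β-strands line up at a regular spacing within an assembly. Its strength depends on the whole lattice, and some slightly longer semenogelin I fragments form β-sheet fibrils with no apparent peak there, showing one near 6 Å instead. When fibrils are present, a missing reflection therefore calls for amide I infrared on the same preparation.

Your case is simpler, because microscopy would show no fibrils and the small-angle signal would not rise above buffer. The peptide would still be dissolved, leaving no assemblies in which sheets could go unnoticed.

Carry on with your ordinary analysis. Subtract the matched buffer, inspect the region around q = 1.31 Å⁻¹, which corresponds to 4.8 Å through d = 2π/q, and file that curve with the micrographs and small-angle data. Record the concentration, pH and incubation time, since the result applies to those conditions. You do not need infrared to settle this entry. With the readings you describe, list the fragment as soluble and forming no β-sheet fibrils.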